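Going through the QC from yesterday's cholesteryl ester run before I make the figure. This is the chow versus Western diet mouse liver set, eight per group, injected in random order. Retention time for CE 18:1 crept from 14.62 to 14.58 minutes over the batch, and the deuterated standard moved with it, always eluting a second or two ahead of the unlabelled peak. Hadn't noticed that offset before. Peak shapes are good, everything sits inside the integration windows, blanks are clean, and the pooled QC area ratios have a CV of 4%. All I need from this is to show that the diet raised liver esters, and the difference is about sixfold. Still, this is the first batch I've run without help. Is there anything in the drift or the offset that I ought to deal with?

No, both are normal, and you can go ahead and make the figure.

The drift is 0.04 minutes, which is 2.4 seconds or about 0.3% of the retention time. Small changes in column temperature or mobile phase easily do that over a batch. Your standard moved with the analyte and the peaks stayed inside their windows, so there is nothing to correct or reintegrate.

The offset is the usual deuterium isotope effect. Deuterated compounds are held slightly less strongly on reversed-phase columns, so they tend to elute just ahead of their unlabelled partners. A steady gap of a second or two is what you'd expect, and you'll probably find it in the lab's older runs too.

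The most useful number here is your pooled QC CV of 4%, comfortably inside the usual limit of 15 to 20%. With clean blanks and a randomised injection order as well, analytical variation on that scale cannot explain a sixfold difference.

For the figure, plot all eight mice per group as individual points, using the ratio to the internal standard normalised to tissue weight or protein. If the Western diet group has a much wider spread, use a log axis and run Welch's t-test on the logged values. Say in the legend whether you're showing CE 18:1 or summed esters, and put the standard and QC CV in the methods. This is a good first solo batch.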